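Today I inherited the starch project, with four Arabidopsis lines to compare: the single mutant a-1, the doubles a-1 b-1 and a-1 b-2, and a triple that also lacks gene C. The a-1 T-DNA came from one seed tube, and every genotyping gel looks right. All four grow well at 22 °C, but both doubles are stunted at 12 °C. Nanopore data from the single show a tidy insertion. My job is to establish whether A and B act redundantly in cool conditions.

Two B alleles agreeing feels persuasive, but both doubles contain a-1. If that tube held a mixture of structures, both could have inherited a large neighbouring rearrangement that the sequenced single lacks. The gels would look the same, and healthy growth at 22 °C excludes little.

My priority is therefore long reads for all four, from the seed batches actually chilled, with each founder recorded and each locus assembled alone. I also need depth over several hundred kilobases left and right, scaled to the genome median, because a long duplication can leave normal-looking junctions. I expect around 1 normally, 1.5 if heterozygous for a duplication and 2 if homozygous. Split reads should supply breakpoints for a PCR assay.

I will sow the original tube at 12 °C and score plants individually for distinct size classes. If there is a variant, I will type them for it too. Detection probability is 1 − (1 − p)^n, so 29 random plants give about 95% for a type present in a tenth of the seed.

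I should start crossing an independent A allele now. I will claim redundancy only if the rebuilt double is also stunted.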